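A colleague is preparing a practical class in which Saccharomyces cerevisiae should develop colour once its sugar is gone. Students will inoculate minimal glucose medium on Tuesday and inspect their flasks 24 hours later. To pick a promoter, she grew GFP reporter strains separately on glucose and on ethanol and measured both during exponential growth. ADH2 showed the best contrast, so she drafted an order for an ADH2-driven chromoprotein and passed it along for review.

Yeast that has just exhausted glucose behaves differently from yeast raised on ethanol, even though both are consuming ethanol. Her two cultures therefore miss the state the students will see. ADH2 can be some thirty times weaker after this shift in minimal medium, which could leave the flasks colourless.

For a next-day class I would begin with HXT7, which climbs as glucose falls and peaks at about 24 hours. SSA1 would be the first candidate for a Thursday inspection, as it peaks at about 48.

These timings rest on limited data and vary with strain and inoculum, so she should rehearse before ordering. She can grow matched HXT7, SSA1, ADH2 and TEF1 reporters in buffered class medium, alongside a GFP-free control. She should measure glucose, ethanol and fluorescence early, every four hours around depletion, and at class time. Dividing mean fluorescence by sqrt(FSC × SSC), using mean forward and side scatter, corrects for cell size and complexity before comparison with the control. The best two late risers should then be tried with the chromoprotein itself.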